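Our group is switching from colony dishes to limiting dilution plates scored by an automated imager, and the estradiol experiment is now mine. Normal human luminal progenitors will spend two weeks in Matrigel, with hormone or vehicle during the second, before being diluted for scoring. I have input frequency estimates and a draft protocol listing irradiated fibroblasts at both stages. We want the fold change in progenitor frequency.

Changing the readout won't stop fibroblasts from raising baseline frequency and concealing most of estradiol's roughly twofold effect. My 50 µL gels will each hold just 50,000 progenitors, enough to persist unsupported. Feeders belong in the scoring plates. Since findings differ between labs, I'll check that vehicle matches input and estradiol exceeds it. For responsiveness, I'll run PGR, GREB1, H19 and ESR1 together at 24 hours, and maybe after seven treatment days. PGR induction is typical, but unchanged PGR and TFF1 alone won't make me reject a batch.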